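An enzymologist would naturally assume that adding the bulky tag EGFP moves SOD1 clear of a mouse cell's own enzyme. On native gels, however, charge and shape matter as well as mass, and the two activities overlap.

A breeder of polyploid plants may similarly trust a PCR band as proof of an intact gene. Yet with both copies interrupted, a related locus can supply a product of identical length. Each mistakes the right position for the right identity.

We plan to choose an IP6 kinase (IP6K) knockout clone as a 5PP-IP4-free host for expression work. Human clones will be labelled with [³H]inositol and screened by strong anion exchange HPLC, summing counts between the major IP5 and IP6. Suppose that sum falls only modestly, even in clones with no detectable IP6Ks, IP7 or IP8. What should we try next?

Like those bands, this window admits other molecules, so good clones could be discarded. In a pyrophosphate-rich line, the 5PP-IP4 peak itself is largely IP6K-dependent, but an earlier peak, I(2,3,4,5,6)P5 or its enantiomer, rises in knockouts and masks its loss. Finer collection solves only that part, because an unidentified remnant appears to co-elute with 5PP-IP4. Check your line before editing again.

1. Run standards for both minor peaks.
2. Collect smaller fractions and integrate each peak separately.
3. Normalise to lipid counts and parallel wild type, at least three times.
4. Keep clones showing a strong fall with no IP7 or IP8, and record the remnant as unidentified.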